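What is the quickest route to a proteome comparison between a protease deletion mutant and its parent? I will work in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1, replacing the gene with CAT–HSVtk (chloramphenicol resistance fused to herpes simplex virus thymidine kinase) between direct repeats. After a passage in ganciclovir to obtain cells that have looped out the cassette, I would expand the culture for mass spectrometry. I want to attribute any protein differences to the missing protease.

Best answer: You could end up blaming the deletion for effects of a retained cassette. In Ha1 carrying CAT–HSVtk, ganciclovir only slightly slows growth, even at 2 mg/mL, for reasons still unclear.

Select with 10 µg/mL 5-fluoro-2′-deoxyuridine in chloramphenicol-free medium instead. In this strain it kills most cassette carriers within a week and spares wild type. Keep the culture even if it looks dead, because marker-free cells grow out at about three weeks. Then isolate clones, and send only those with PCR-confirmed cassette loss for proteomics.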